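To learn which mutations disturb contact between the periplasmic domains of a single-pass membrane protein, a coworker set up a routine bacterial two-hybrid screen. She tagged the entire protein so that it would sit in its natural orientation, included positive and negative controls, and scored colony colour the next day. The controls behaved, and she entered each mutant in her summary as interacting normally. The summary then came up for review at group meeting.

Accepting that summary could label defective mutants as normal and send the search away from the true interface. Correct orientation does not guarantee sensitivity, and anchored proteins can produce strong colour even after their periplasmic contact has weakened.

She should base the screen on the unanchored domain, made in the cytoplasm on purpose. The construct runs from the periplasmic edge of the membrane helix through the whole periplasmic region and has no signal peptide. Each mutation goes into both the N-terminal T18 fusion and the N-terminal T25 fusion. If wild type is clearly positive over empty vectors, a mutant that fades while remaining stable on an immunoblot probably self-associates poorly, regardless of her earlier plates.

How widely this holds is uncertain, so she should test selected mutants by cysteine crosslinking of the native-length protein in cells. That is also her fallback if the wild-type domain fails to signal. She should skip the truncation altogether if association depends on the helix, or if folding requires disulfides or cofactors acquired in the periplasm.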